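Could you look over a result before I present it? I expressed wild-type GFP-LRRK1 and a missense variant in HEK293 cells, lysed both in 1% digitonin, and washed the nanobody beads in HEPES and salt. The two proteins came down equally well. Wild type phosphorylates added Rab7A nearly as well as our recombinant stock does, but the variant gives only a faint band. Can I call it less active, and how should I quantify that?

Normally you would read equal recovery with less product as a weaker enzyme. That reasoning can mislead after lysis in 1% Triton X-100, which depresses immunoprecipitated LRRK1 activity without reducing the yield. You used 1% digitonin, though, and your washes contained no Triton. Digitonin, like 0.3% CHAPS, keeps the kinase closer to recombinant activity, as your wild type bears out. You can take the usual interpretation.

For each reaction, divide the phospho-Ser72 signal by total Rab7A, and then by the LRRK1 signal. Include kinase-inactive LRRK1 to define background, subtract that value, and express the variant relative to wild type on the same membrane. Make sure no band is saturated. Repeat with independent transfections and show the individual values. If the difference holds, report reduced specific activity in vitro.

There is no reason to change your buffer. Should you later blot the cells' own phospho-Rab7A, Triton would be fine for that purpose. Digitonin extracts only around half as much Rab7A, so use a single detergent throughout any such comparison.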